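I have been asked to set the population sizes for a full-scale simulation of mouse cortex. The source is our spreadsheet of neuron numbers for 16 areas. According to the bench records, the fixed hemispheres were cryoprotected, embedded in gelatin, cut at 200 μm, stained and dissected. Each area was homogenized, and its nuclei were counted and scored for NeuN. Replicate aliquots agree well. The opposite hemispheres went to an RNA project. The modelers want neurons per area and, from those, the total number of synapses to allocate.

Every count here comes from tissue that was sliced and cut into fragments before homogenization. Sums from such preparations can fall about 25-30% below intact cortex, even without washes or visibly missing pieces, probably because small handling losses accumulate. Matching aliquots only show that the surviving nuclei were sampled consistently. If I copy the spreadsheet, both neurons and synapses will inherit any shortfall.

Ideally I would calculate F = unsectioned opposite cortex count / summed regional counts for each mouse, then scale its areas before averaging. Those hemispheres are gone, but our preparation is the kind for which a factor near 1.4 is reasonable.

I will therefore use neurons = raw neurons × 1.4, and multiply by the modelers' synapses per neuron afterward. I will supply the raw values and label the new ones as estimates using a borrowed factor. Its support is thin, so the simulation should also run at 1.25 and 1.6, at least, until we calibrate on a few paired hemispheres. Area percentages will stay the same, and any preferential loss of one area or cell type will remain uncorrected.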